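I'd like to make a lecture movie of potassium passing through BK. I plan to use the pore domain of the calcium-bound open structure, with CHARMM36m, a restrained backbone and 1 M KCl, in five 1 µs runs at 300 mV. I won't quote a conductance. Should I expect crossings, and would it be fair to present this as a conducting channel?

Whenever a model is clamped in place, I ask whether it would behave differently if let go, since a clamp can sustain a state that would otherwise vanish. That happens with calcium-free BK. Restraints stop its inner helices from converging and drying the cavity, so ions flow through a pore that would otherwise nearly stop them.

That error requires a structure that shuts on release. Yours is the calcium-bound open one, which stays hydrated and keeps conducting when free, so the restraints aren't creating the behaviour you want to show.

Expect crossings, and go ahead with your setup. Set the field to 300 mV divided by the box height, pick a stretch with a few complete passages, and present it as open BK conducting.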